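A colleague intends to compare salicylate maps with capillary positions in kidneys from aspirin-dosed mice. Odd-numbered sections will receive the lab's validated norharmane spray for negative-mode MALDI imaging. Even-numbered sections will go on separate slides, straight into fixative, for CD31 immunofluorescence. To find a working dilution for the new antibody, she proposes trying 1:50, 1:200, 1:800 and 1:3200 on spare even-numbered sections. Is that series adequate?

Run the four dilutions as proposed, and judge each by how clearly vessels stand out from background. A broad series is the ordinary, economical way to locate an antibody's working range.

Wide spacing does cause trouble when choosing how much peracetic acid to add to sprayed norharmane. In negative-mode imaging of mouse kidney, 5 mM lifts spotted salicylate signal by a factor of around 1.5 to 3, whereas 1 mM has little effect and 10 mM drops it below that of plain matrix. That choice needs close steps around 5 mM. Here, however, the even-numbered sections go directly into fixative on their own slides. They never meet the matrix or any additive, and the spray recipe is already settled. Nothing about it calls for a finer antibody series.

The titration can follow the usual routine.

1. Fix and block the spare sections identically, following the antibody supplier's instructions for frozen tissue.
2. Apply the primary antibody at 1:50, 1:200, 1:800 and 1:3200, keeping volume, time and temperature constant.
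3. Include a section without primary antibody to show the combined background from the secondary antibody and the kidney's own fluorescence.
4. Wash, apply the same secondary antibody dilution throughout, wash again, counterstain and mount.
5. Photograph comparable regions at one exposure that avoids saturation. Look for crisp staining in glomeruli and the capillaries between tubules, with little in the tubular cells.
6. Select the most dilute condition that still shows the small vessels clearly against a low background.

The plan is approved as written. She should stain the study sections at the selected dilution and align each with its neighboring salicylate image.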